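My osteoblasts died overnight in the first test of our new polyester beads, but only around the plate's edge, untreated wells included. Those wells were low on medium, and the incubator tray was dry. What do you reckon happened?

Almost certainly evaporation. With the tray dry, the outer wells lost water fastest, and the medium became salty enough to kill the cells. Untreated wells died too, so there's no reason to blame the beads.

For the repeat:

1. Clean the tray, refill it with sterile distilled water and let the humidity recover overnight. Check that the door seals, and warn anyone else with plates inside.
2. Seed fresh cells in the inner wells only, and fill the outer ring with sterile PBS, about 200 µL per well in a 96-well plate.
3. Use a generous volume of medium, 150 to 200 µL for 96 wells or about 1 mL for 24, and keep the plate away from the door.
4. Spread bead doses and controls across the plate so that position can't masquerade as toxicity.
5. Check the levels the next morning. If they're still dropping with a full tray, verify the temperature with a separate thermometer and use another incubator meanwhile.

The surviving inner wells can give you a rough first look at how the beads are tolerated, but I wouldn't report numbers from them, since they probably lost some water too. A weekly tray top-up with someone's name against it should stop this happening again.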